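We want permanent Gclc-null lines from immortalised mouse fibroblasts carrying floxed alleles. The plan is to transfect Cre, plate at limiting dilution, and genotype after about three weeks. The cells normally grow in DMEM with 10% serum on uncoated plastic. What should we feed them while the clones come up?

Reply: Your clones must outlast the loss of a metabolite that serves many processes. Protecting the best-known process may leave the fatal gap open, and a brief test may flatter a partial rescue.

Losing glutathione suggests ferroptosis, but Gclc-deficient cells needn't die that way. Pancreatic cancer knockouts can die chiefly by apoptosis, and glutathione ethyl ester can fail to replenish them. If fibroblasts behave similarly, vitamin E or the ester could leave you with only unrecombined clones. Even the existing reports disagree, so test this.

Start with freshly dissolved 3 mM reduced glutathione and 100 µM β-mercaptoethanol, from plating onwards. Once you have a confirmed null, seed 1,000–3,000 cells per 60 mm dish in that combination, in glutathione alone and in 10 µM vitamin E. Glutathione alone can look adequate at day four and then give almost no colonies, so choose your permanent medium from counts at days 10 and 17.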